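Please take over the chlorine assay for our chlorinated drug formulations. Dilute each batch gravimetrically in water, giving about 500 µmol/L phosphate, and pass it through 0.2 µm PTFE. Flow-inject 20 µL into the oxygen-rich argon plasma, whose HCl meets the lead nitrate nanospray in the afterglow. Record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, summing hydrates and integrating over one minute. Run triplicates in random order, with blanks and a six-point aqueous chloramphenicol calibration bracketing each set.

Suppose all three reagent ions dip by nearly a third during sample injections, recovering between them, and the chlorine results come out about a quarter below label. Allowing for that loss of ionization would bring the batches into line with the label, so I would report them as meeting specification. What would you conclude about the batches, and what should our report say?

I would start by comparing what enters the afterglow with the supply of reagent ions. Each injection carries 10 nanomoles of phosphate. A nanospray current of roughly 100 nanoamperes supplies only about 0.06 nanomoles of charge per minute. Even if just a small fraction of the phosphate arrives as phosphorus acids, it could divert a substantial share of the lead ions into phosphate species that are not being recorded. The aqueous chloramphenicol standards would escape that competition.

Drift is a poor explanation, because the dips follow the injections and recover between them. Consumption by HCl itself should also appear in standards of similar chlorine content, where calibration would already account for it. Differences between the drug and chloramphenicol should largely disappear in the plasma. Suppression by the matrix therefore looks likely, although some filter loss or a real shortfall could coexist with it.

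Does the dip tell me how much to correct? Dividing 75% by a remaining reagent signal of roughly 0.68 to 0.70 gives about 107 to 110% of label, which is hardly an exact recovery. More importantly, that calculation assumes PbCl⁺ falls in proportion to the surviving reagent ions. Phosphorus acids might consume reagent ions after much of the PbCl⁺ has formed, or attack PbCl⁺ itself at a different rate. The depth of a transient dip also need not represent the loss over a one-minute integral. If chlorine response fell by only 10%, the batches would contain about 83% of label. Agreement with the label cannot validate a correction when the label is what I am testing.

I am fairly confident that the results risk being biased low, but I cannot tell whether the batches comply. I would report the uncorrected values as inconclusive because of suspected matrix suppression, with conformity not established. My one change would be to reassay each batch by standard additions, spiking before filtration, holding the matrix concentration constant and confirming linearity, then judge those results against the specification.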